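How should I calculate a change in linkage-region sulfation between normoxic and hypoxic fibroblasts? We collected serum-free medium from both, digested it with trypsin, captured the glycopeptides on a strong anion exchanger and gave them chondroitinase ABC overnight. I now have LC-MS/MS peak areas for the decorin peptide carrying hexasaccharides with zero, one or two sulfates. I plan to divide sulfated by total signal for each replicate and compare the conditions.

Your medium went from anion exchange to the lyase with no nuclease in between. Nucleic acids concentrate on that resin and inhibit chondroitinase ABC, so much of the decorin peptide may still carry octasaccharides. Your ratio could describe an unrepresentative minority, and if hypoxic cells released more DNA, a digestion difference could look like regulation.

Before doing statistics, search serine additions of 993.2809 + 379.1115n + 79.9568s Da, with n from zero to four extra disaccharides and s sulfates. Allow sialic acid at 291.0954 Da. Total each remnant size across charge states, adducts and sulfate losses.

If long forms are substantial, redo the digestion, because their extra disaccharides can carry sulfates of their own and pooling sizes would distort your ratio. Give retained, desalted material benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, ultrafilter and then add chondroitinase. The effect probably varies with contamination and enzyme dose, so include an aliquot without nuclease. Compare sulfation once hexasaccharides dominate in both conditions.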